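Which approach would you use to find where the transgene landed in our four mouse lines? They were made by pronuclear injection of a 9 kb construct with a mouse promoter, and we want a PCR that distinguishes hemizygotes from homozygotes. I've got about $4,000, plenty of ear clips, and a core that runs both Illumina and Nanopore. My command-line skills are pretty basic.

I'd use Nanopore whole-genome sequencing on one carrier per line. Pronuclear injection usually produces tandem arrays, often with deletions or rearrangements at the site, and long reads can reach past your mouse promoter into unique flanking DNA.

1. Get a quote for one PromethION flow cell per line, aiming for 20 to 30x. If that exhausts the budget, run two lines per cell and top up as needed.
2. Extract high molecular weight DNA, ideally from fresh spleen or liver, aiming for a read N50 around 20 kb. Save the ear clips for genotyping.
3. Ask the core to align with minimap2 to the mouse genome plus your construct as an extra chromosome.
4. In IGV, find construct reads that continue into genomic DNA and BLAT their flanks. Disregard reads that simply match the promoter's native locus, and look for both junctions.
5. Design a three-primer PCR with distinct wild-type and junction products of about 200 to 600 bp. Hemizygotes give both bands, and homozygotes only the junction band. Sanger sequence it and test known littermates, since a transgene-positive mouse lacking the junction suggests a second insertion.

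If a line stays unresolved, outsourced targeted locus amplification is a good fallback. Illumina at 30x is reasonable if you can only get fragmented DNA, but it struggles with junctions in repeats.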